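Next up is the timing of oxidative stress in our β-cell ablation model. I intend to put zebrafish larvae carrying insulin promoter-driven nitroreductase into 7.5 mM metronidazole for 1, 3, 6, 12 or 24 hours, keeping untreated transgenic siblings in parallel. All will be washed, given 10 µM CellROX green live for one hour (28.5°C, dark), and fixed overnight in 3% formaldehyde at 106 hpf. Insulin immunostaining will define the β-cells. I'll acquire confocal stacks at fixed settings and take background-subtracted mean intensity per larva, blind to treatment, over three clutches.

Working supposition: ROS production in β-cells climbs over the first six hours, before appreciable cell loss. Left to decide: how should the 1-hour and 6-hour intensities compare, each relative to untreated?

Your readout depends on the dye reporting oxidation during its hour in the live larva and then staying put, so I would consider what the drug and the processing each do to it.

Metronidazole is activated in exactly the cells you are measuring, which raises the possibility that a reduced intermediate turns on CellROX directly. To mislead you, that reaction would have to rival oxidation by ROS. However, you wash before adding dye, metronidazole is small and diffuses out readily, and its reactive intermediates are short-lived. The usual bacterial nitroreductase also works by two-electron reduction, largely bypassing the nitro radical, and that radical is mainly a reductant, whereas the dye needs oxidation. Any residual contribution should be small and would not readily explain a rise between one and six hours.

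Formaldehyde and the detergent used for insulin staining could strip or redistribute some ROS probes. CellROX green, however, binds DNA once oxidized and tolerates fixation and permeabilization reasonably well. Some fading during staining is likely, but matched processing and prompt imaging should make it similar across groups. Because much of the signal is nuclear and insulin is cytoplasmic, your masks should enclose whole cells, with the insulin fluorophore well separated from green.

The wash and dye incubation also mean that you sample the hour after each exposure. Short-lived ROS will not persist through that interval, but the cellular damage generating them is unlikely to reverse so quickly. This may blur the earliest timing without reversing the order, and fixing everyone at 106 hpf keeps age matched.

Under your supposition, expect the 6-hour intensity to be clearly above untreated and higher than the 1-hour intensity. The 1-hour group should show a smaller increase, which may be hard to distinguish from baseline. The design supports that comparison as it stands, although the intensity ratios will not be exact fold changes in ROS production.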